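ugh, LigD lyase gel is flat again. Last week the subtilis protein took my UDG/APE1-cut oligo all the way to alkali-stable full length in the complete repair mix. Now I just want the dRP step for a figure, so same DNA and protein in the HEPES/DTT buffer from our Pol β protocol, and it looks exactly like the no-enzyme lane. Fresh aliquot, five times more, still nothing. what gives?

My best bet is that the Pol β buffer leaves out the divalent metal and nucleotide. Pol β removes dRP from an unfilled gap without either, but B. subtilis LigD appears to need the gap filled first, leaving the dRP at a nick. Its lyase chemistry needs no metal, but filling does. Last week's alkali-stable product argues that the lyase works, and more protein wouldn't replace a missing cofactor.

Go back to last week's buffer and enzyme concentration, and run these alongside no-enzyme and Pol β controls:

- Repeat the complete mix to confirm that today's protein and DNA work.
- Omit only the templated nucleotide. I'd expect this to go flat.
- Omit both nucleotide and metal, adding EDTA. If only this lane fails, metal alone is the fix, though that's unlikely.
- Supplement the Pol β buffer with about 0.6 mM MnCl₂ and 10 µM templated dNTP, leaving out any EDTA. If that stays flat, compare salt, pH and ATP.

The catch for your figure is that filling allows sealing, which moves your product up to full length. Use the dNTP, since a ribonucleotide favours sealing. Omitting ATP helps, but purified LigD is often already adenylated.

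The neatest way around that is a substrate with the gap already filled. Anneal your template to an upstream oligo one base longer than the APE1 fragment and a 3′-labelled downstream oligo starting with an unpaired, 5′-phosphorylated deoxyuridine. Treat with UDG just before use, then add LigD without metal or nucleotide to get release without sealing. If release is weak, add manganese and use an upstream oligo with a dideoxy end to block ligation. I wouldn't rely on a free ddNTP, since LigD inserts it poorly.

Stop with fresh 100 mM borohydride for 20 minutes on ice before heating, so the remaining dRP survives the gel. If you need the figure this week, take a 1 to 30 minute time course in the complete mix without ATP, and show the dRP band giving way to released and alkali-stable sealed products.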